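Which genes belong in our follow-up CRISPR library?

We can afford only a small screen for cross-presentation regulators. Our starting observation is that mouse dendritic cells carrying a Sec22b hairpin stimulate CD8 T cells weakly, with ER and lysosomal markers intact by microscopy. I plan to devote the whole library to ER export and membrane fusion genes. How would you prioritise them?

Weak presentation with intact organelle stains can arise from reduced ER delivery, but possibly also from near-total loss of IRAP/syntaxin 6 storage endosomes, which those stains miss. IRAP deficiency alone brings faster phagosome maturation and poorer cross-presentation. Before choosing genes, image both markers alongside Sec22b under fixed settings in hairpin and control cells, and graph each against Sec22b per cell. If the lowest expressers lose both, reserve guides for IRAP and endosomal trafficking, or you could screen the wrong pathway. Test a Sec22b knockout too, because this depletion is known from only one hairpin.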